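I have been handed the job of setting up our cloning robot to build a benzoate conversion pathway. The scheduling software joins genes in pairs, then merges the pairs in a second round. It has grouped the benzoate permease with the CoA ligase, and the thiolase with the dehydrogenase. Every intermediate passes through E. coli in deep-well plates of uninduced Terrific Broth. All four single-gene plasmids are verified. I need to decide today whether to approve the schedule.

Most people would accept the pairings and let the robot pick extra colonies from any well that failed. Small intermediates ought to be easy, and nothing is being induced. But each intermediate has to be tolerated by a living cell, and I doubt that the permease and ligase pair will be.

Terrific Broth is full of yeast extract, which can bring traces of benzoate derivatives. Promoter leak could provide enough protein to import and activate them. E. coli cannot metabolize benzoyl-CoA, so its small stock of free CoA could drain away. The robot would then keep picking empty vectors and mutants, even though the finished pathway might be perfectly clonable.

First, I will list every plasmid in the schedule and flag any that combines uptake and activation without a way to recover CoA. I will count the broth as a source of substrate.

Second, I need a consumer. Our thiolase and dehydrogenase should serve, since their products hydrolyze more readily and the host provides acetyl-CoA and reducing equivalents. They need not be fast to keep pace with a trickle.

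Third, and most important, I will override the pairings. Round one will join the ligase, thiolase and dehydrogenase. Round two will add the permease to that same plasmid.

Fourth, I will disable endless retries. Repeated failure of a consumer-free construct should prompt a redesign. Tighter repression or defined medium might help, but neither is a tested fix.

Fifth, I will check function as well as sequence, because a dead permease or ligase would also relieve the problem. That means a thioester assay and growth curves across benzoate concentrations, with and without inducer, beside a permease-free control.

The evidence is qualitative, and CoA trapping remains an inference. I can use spare wells to see whether the original pair is recovered more readily on defined medium than on rich medium.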